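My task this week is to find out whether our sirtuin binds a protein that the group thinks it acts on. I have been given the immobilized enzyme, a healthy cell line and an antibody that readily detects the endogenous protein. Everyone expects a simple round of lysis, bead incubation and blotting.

Plenty of protein needn't mean plenty of substrate. Resident sirtuins may already have erased the modification my bait recognizes, and blocking them after lysis won't undo that. I'll therefore begin in the incubator, with 10 mM nicotinamide for 24 hours on half the dishes and vehicle on the rest. Then I'll run the pull-downs together, normalizing each to its own input. The precedent is narrow, so I'll check that acylation increases and the cells tolerate treatment. Stronger capture would point toward a substrate, pending a direct deacylation test.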